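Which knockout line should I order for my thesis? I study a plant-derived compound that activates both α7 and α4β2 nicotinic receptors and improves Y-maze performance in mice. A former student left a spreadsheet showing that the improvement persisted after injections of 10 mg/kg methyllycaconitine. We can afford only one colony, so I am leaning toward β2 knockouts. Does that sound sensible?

Spreadsheets like yours arise either when α7 is unnecessary or when too little antagonist reaches it. Injected methyllycaconitine may bind just one brain α7 receptor in six at that dose, so your data cannot choose the colony. Labs get mixed results with it, so check for yourself by comparing specific α7 radioligand binding in forebrains from blocker-treated and vehicle-treated mice. Pick a blocker that removes nearly all binding, as NS-6740 can at 10 mg/kg subcutaneously, and repeat the maze with blocker-only and reference-agonist controls. If the improvement disappears, order α7 knockouts.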